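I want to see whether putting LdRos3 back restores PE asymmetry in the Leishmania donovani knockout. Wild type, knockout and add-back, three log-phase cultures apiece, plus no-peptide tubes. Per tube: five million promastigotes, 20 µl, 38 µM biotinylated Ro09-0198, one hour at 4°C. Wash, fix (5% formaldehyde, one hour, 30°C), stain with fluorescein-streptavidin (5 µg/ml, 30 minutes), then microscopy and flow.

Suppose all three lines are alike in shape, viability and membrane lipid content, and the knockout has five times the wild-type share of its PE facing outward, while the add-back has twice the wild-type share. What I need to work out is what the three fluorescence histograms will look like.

The knockout histogram should lie furthest right, wild type lowest and nearest the no-peptide background, and the add-back between them, probably overlapping wild type. Background-subtracted medians should run roughly 1:5:2 for wild type, knockout and add-back, to the extent that staining is linear.

At 4°C endocytosis is largely stopped, so the peptide labels outer-leaflet PE. It reports the amount exposed, so could a line look brighter simply by having more PE overall? That would require a difference in lipid content or surface area, and these lines are alike in lipids and shape. Amount therefore tracks the share facing outward, and the add-back's leftward shift will mean substantial but incomplete restoration of asymmetry.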